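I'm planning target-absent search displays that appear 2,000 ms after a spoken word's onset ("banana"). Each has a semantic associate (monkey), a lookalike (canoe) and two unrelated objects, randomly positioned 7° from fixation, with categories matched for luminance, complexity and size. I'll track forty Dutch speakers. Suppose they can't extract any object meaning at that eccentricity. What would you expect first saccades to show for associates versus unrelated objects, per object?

If no meaning is available from 7°, the first saccade has to be chosen from visual features, position habits and chance. Two seconds gives listeners ample time to prepare a template for a banana, so the canoe can attract their eyes through shape alone. Being related to bananas gives the monkey no comparable pull.

Suppose I nevertheless found an associate advantage and wrongly called it semantic. Could the canoe have caused it? It takes saccades from the other objects, but with random positions it should take them equally from the monkey and each unrelated picture. To create a difference, it would have to compete selectively with one category, and I see no reason for that. It could shrink a real advantage in percentage points, but here there is none to shrink.

The step my matching cannot see is visual resemblance to what the listener has in mind. Associates might share the target's shape or colour more often than unrelated objects do, or hearing "banana" might prime a monkey's outline. Either could guide the eyes without the picture being understood. However, the resemblance would need to be consistent across items, and a word has many associates, each drawable in many ways, while the task favours the target's own shape. I would expect any such effect to be small, and target-similarity ratings would check the first possibility.

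I therefore expect first saccades to go about equally often to the associate and to each unrelated object. If the lookalike drew, for illustration, 34%, the other three would each get about 22%. I would compare the associate with the mean of the two unrelated objects, rather than their sum or a fixed 25%, and expect a difference near zero. Meaning could still affect dwell time and revisits once an object has been fixated.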